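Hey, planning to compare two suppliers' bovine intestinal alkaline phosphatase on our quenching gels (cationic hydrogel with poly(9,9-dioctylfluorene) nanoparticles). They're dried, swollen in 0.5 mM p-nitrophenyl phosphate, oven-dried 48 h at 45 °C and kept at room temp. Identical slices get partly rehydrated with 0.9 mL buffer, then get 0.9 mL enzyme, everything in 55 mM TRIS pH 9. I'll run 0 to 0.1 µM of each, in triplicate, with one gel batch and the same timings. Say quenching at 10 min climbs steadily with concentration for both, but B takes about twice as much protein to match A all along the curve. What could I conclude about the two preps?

I'll follow the substrate first. It enters the cationic gel as an anion, with some left in the soaking solution, and a little may hydrolyse during drying and storage. That leaves some nitrophenol, which lowers the starting fluorescence, and phosphate, which inhibits the enzyme. On rehydration, some substrate may leach out. The enzyme converts what it can reach, and at pH 9 the product is almost entirely nitrophenolate, which the gel should tend to retain and which absorbs where polyfluorene is excited and emits. Identical slices give both preps the same losses along this route.

Could swelling, bleaching or spontaneous hydrolysis be supplying the quenching? Each could contribute, but the zero-enzyme slices capture them all. To fake this result, they would have to grow with enzyme concentration and differ by supplier, despite matched volumes and timings. The steady climb also tells me that substrate exhaustion or saturated quenching isn't hiding the comparison.

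Then I follow the enzyme. A dimer this large may work mostly near the gel surface, but both preps are bovine intestinal phosphatase, so I wouldn't expect anything near a twofold difference in access. Stock additives such as magnesium, zinc or phosphate travel with it, although dilution to 0.1 µM or less should usually leave little. A constant factor along the whole curve is most simply explained by less activity in each microgram of B.

I'd conclude that B has about half the specific activity of A under these conditions, so you need twice as much for the same response. Because you're comparing the amounts that give equal quenching, the response needn't be linear. The curves can't tell you whether B contains inactive enzyme, other protein or intrinsically slower enzyme, and the ratio may differ in the suppliers' own assay buffers.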